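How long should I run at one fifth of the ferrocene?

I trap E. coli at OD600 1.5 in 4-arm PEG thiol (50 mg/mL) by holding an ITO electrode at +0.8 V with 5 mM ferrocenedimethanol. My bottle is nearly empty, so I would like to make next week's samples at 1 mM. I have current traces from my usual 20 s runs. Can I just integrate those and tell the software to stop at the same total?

You could reach that total and rinse off nearly everything. Stay at 5 mM and mix smaller volumes.

Roughly, crosslinking rate ∝ oxidant supply rate − competing consumption rate. The bacteria probably turn oxidized ferrocene back into its reduced form, and your instrument counts every wasted lap. Below about 2 mM, little oxidant seems to be left over, so waiting mostly adds charge. OD600 1.5 is enough for this to happen, and turning up the potential is unlikely to rescue it.

If you must economize, find your own floor. Deposit at several concentrations between 0.5 and 5 mM for 10–120 s, always pausing equally after loading. Include about 0.1% fluorescent PEG, rinse, and measure thickness and cell number by confocal microscopy. Graph both against integrated current, one curve per concentration. Pick a concentration well clear of those giving flat curves, and only then choose your cutoff.

The mechanism is inferred, and runs much beyond two minutes are untested. To check, substitute cell-sized inert beads at 1 mM. If that mixture gels, the bacteria are implicated.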